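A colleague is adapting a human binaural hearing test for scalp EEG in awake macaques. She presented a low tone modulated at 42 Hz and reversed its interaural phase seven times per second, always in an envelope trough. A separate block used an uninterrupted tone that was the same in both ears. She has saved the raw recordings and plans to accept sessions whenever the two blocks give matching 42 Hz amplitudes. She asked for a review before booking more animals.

Pilot the test with 84 Hz modulation before adopting the envelope response as an acceptance check. The nonsinusoidal response to seven switches per second has a sixth harmonic at exactly 42 Hz, which may be strong enough to make a clean session fail. By the twelfth harmonic, at 84 Hz, much less switching energy should remain.

An envelope response A and a harmonic H at relative phase φ combine to give sqrt(A² + H² + 2AH cos φ). Matching the acoustic envelopes therefore does not ensure matching peaks, and longer epochs will not help. In humans, the peak near 40 Hz tends to grow modestly with periodic switching, although a lone phase change briefly suppresses it. That expectation rests on a 500 Hz carrier, a mastoid channel and mostly older adults. Both the direction and the fading of the harmonics need checking in macaques.

For the pilot, replace the separate control block with interleaved trials in which both ears receive the same phase jump, as large as the jumps in the switching trials. Each ear then experiences comparable disruption in both conditions. Divide the new and existing recordings into epochs holding complete switching cycles, such as two seconds. Average their complex spectra, and only then calculate amplitudes.

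Plot every multiple of 7 Hz for each condition. Pay particular attention to 35 and 49 Hz in the existing data, and to 77 and 91 Hz in the pilot. Ask whether peaks specific to switching are about as large as the gap between the two envelope amplitudes. Their size relative to the full envelope peak is the wrong comparison. A match makes overlap plausible, though unproven, because a rhythmically fluctuating envelope response also produces side peaks.

In that event, estimate envelope encoding from the controls alone, and accept sessions on their artifact rejection rates and the noise between harmonics. Subtracting a side peak is not a valid repair, since the contribution depends on phase.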